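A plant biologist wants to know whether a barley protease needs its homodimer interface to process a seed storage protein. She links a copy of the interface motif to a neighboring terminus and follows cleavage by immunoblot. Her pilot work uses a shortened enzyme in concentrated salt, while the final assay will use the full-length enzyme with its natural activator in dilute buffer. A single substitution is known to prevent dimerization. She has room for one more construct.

**1. Her priority is to build a scrambled-tail control. How should she do it?**

She should reorder the motif so that its main contact residues fall out of register, leaving composition and linker unchanged. She then assays equal concentrations of unfused, native-tail and scrambled-tail enzyme. Inhibition by the native tail, with normal cleavage by the scramble, indicates a specific block. An inhibitory scramble calls for a second scramble and a linker-only construct.

**2. Why not use the known substitution?**

It normally acts twice, once in each subunit. Placed in the tail, it leaves the docking site undamaged, and the linker keeps the weakened motif very concentrated nearby. A tail that binds a hundred times less well can still cover most sites, so her supposed negative control might shut off cleavage.

**3. Can she validate the control in the pilot assay alone?**

No. She must use the final enzyme form, activator and buffer. The tail imitates a partner subunit, so conditions that favor dimers may also favor capping. This behavior has been inferred from only one protease, which is another reason to test it directly in hers.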